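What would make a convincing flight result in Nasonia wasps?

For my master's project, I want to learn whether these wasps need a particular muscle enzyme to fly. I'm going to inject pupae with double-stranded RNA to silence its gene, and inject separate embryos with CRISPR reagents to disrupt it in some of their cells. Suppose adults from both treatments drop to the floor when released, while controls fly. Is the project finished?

Test two independent, sequence-confirmed nulls, meaning wasps that inherit no working gene, under the same rearing and release conditions. Agreement between treatments is insufficient: in Drosophila, strong silencing and body-tissue CRISPR of pkm both leave adults stuck in food, a defect its nulls lack. If that carries over to your wasp gene, you would declare a dispensable enzyme necessary.

If the nulls fly, give them each treatment separately, alongside untreated siblings. Flightlessness that still appears is an artifact, since no functional target exists. Report the enzyme as required only if untreated nulls cannot fly.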